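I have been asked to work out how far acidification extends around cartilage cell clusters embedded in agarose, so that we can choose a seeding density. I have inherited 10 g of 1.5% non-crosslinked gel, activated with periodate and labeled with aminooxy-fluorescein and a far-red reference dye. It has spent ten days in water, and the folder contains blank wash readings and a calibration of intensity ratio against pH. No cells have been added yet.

The usual course would be to trust the washes and embed the cells, but a blank wash cannot exclude dye that leaves slowly. Something like half the signal could still be mobile. If the two dyes escape at different rates, their ratio will change, and I will mistake that for a pH gradient. Free dye could also affect the cells.

I therefore need to take the gel apart before seeding. My batch contains 150 mg of dry agarose. I will save a sliver as a control, exclude light and use solvent-resistant filters.

1. I will drain the gel and rinse it with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. I will dissolve it completely in 20 mL DMSO, allowing about 90 minutes. This probably frees the retained dye.
3. I will add acetone until no more dense solid forms, filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone.
4. I will filter, rinse with 50 mL water and then 100 mL acetone, air-dry for two days and store sealed at 4 °C.
5. I will cast a 1.5% gel from boiling water and cover it with water to measure fluorescence recovery after photobleaching.
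6. With the confocal focused 100 µm above the glass, I will take baseline images, bleach a 10 µm spot and follow it for 500 seconds. Each dye gets several spots and one run of 1–2 hours.
7. I will calculate R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ immediately afterward.

The plateau estimates the mobile fraction. My saved sliver should recover, while the purified gel should stay indistinguishable from zero. If it recovers or resists bleaching, I will repeat the dissolution, precipitation and soak, since it is unclear which contributes most. Only then will I recalibrate, embed the clusters and measure the acidified distance.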